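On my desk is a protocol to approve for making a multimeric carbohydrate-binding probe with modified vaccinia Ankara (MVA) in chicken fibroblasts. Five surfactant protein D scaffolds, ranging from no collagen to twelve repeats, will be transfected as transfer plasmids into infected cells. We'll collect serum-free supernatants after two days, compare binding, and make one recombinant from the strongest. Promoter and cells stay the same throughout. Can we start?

The step I keep returning to is the handover. We judge the candidates while they are on plasmids, then rely on the survivor once it sits in a genome. Any selection like this assumes that relative yields carry over. If they don't, the first-placed candidate can become the weakest supply, and with its rivals discarded there is nothing to reveal the mistake.

In Copenhagen vaccinia and HeLa cells, collagen-containing fusions on this scaffold can win such a screen and then express poorly as recombinants, losing to a collagen-free fusion with a linker. Perhaps collagen domains are made badly when expression is concentrated in viral factories, but the cause is unknown. I have a different strain, host cell and partner, so I can only suspect that our screen will flatter the collagen designs. Finding out afterwards would cost a second round of construction.

We can start once I've amended the protocol. The collagen-free scaffold will keep its N-terminal peptide and coiled coil, and be screened with and without a flexible linker. Its better version goes into MVA alongside the top collagen design. I'll infect fibroblasts side by side with sequenced, titred stocks, using one multiplicity and one harvest time. Titrating these beside saved screening samples should show whether the order reverses, and a reducing blot should show whether yield is responsible. We'll keep whichever recombinant repeatedly gives more binding per volume.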